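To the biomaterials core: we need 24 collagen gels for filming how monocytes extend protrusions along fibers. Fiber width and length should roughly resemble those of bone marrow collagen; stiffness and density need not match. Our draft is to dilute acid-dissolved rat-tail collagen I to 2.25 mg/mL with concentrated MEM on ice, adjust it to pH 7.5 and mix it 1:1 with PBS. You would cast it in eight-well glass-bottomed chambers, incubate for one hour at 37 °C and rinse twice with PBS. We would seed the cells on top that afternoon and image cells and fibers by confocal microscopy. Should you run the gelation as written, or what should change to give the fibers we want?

Start with what the fibers are meant to resemble. The marrow space contains a delicate, loose network of collagen, much of it fine reticular fibers around a micrometer across or less. The thick bundles of tendon or dermis would be the wrong target, so we want a recipe that makes slender fibers long enough for a protrusion to follow.

Mixing 1:1 with PBS brings the collagen to about 1.1 mg/mL. At that concentration, near neutral pH and in physiological salt, acid-extracted rat-tail collagen normally forms an open mesh of fibers a few hundred nanometers wide and several to tens of micrometers long. That is a reasonable rough match, and a useful scale for a monocyte. Marrow also contains collagen III, but you are asking for similar dimensions, which collagen I can supply.

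Temperature is the setting most worth questioning. Warm collagen starts many fibers at once, making them finer and shorter, whereas cooler gelation lets fewer fibers grow into thicker, longer bundles. Cooling would make sense for imitating a coarse tissue. Here the target is fine, and the low concentration already favors distinct, well-separated fibers, so there is no clear gain. An hour is normally ample for such small volumes to set.

Next, consider whether you can film the result. Confocal reflection shows these fibers without a label, although the thinnest will look wider than they are. Cells seeded on top may crawl into the mesh, but will still be following fibers. The gel will be soft, which you have said is acceptable, and should tolerate two ordinary gentle rinses. Using it that afternoon leaves no storage problem.

Run the gelation as written for all 24 gels, including the hour at 37 °C. I am fairly confident it will give the rough resemblance to marrow fiber width and length that your filming needs.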